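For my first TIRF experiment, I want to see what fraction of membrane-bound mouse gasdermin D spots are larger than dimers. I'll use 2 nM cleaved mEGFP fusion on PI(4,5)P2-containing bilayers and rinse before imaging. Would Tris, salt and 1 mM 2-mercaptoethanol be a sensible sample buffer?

Skip the mercaptoethanol when diluting and incubating. Like DTT and TCEP, at 1 mM it leaves fewer spots in this assay, and a fraction won't show that loss. Count spots per area before assigning sizes.

Results are mixed across labs, so check your prep. Split one cleaved batch, treat half with 1 mM mercaptoethanol for 30 minutes at matching pH, and image both on identical bilayers. Unless treatment preserves both density and brightness, well above an uncleaved control, stick with Tris and salt.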